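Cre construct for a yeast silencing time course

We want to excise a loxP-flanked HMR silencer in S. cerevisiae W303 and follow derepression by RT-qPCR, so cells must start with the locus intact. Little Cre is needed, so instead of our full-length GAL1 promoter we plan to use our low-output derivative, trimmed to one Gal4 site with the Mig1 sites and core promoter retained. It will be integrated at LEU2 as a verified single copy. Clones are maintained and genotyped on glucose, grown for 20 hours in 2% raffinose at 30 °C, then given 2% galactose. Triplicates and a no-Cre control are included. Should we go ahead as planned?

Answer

You are right that little Cre is needed, but that also makes the uninduced rate the number to care about. Excision is permanent and inherited, so even occasional expression accumulates as recombined cells. A verified single copy at LEU2 removes plasmid copy-number variation, and maintenance on glucose should be reasonably safe because you kept the Mig1 sites and glucose also lowers Gal4 levels.

The protection changes when the cells enter raffinose. Mig1 repression is largely lifted, Gal4 occupies the promoter, and the off state depends on Gal80 masking it. At the native GAL1 promoter, neighbouring Gal4 sites allow Gal80 dimers to stabilise one another, which helps make repression so tight. A single site loses that cooperation. Your derivative can therefore have both lower induced output and higher basal output than the full promoter. Twenty hours in that state, over many generations, gives a small leak ample opportunity to act.

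Your existing checks would not prevent this. Genotyping on glucose examines the cells before the vulnerable step, the no-Cre strain cannot leak, and triplicates would all share the problem. Cells that excised early could already be derepressed at time zero, raising the baseline and mixing old events with the kinetics you want. Because silent HMR produces so little transcript, even a small fraction could matter. The excised silencer also survives initially as a circle, so a PCR within it could still look reassuring.

Is there a compensating benefit to the weak promoter? Cre toxicity is unlikely to matter over a short yeast induction, and stronger expression should give more synchronous excision, which helps a time course.

I would switch back to the full-length GAL1 promoter and keep the rest of the design. Premature excision with the trimmed version is a serious risk, although I cannot tell you its extent. Since even native GAL1 can leak slightly, measure the chromosomal excision junction by qPCR at the end of the raffinose growth, before trusting time zero.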